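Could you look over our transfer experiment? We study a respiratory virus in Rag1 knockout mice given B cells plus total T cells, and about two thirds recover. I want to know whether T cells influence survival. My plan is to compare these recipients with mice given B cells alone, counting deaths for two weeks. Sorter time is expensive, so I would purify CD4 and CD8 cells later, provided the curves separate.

Book the sorter now. T cells can injure tissue and restrain each other, so recipients lacking both subsets could match controls while those lacking one fare worse.

Give everyone B cells, then randomize to CD4 cells, CD8 cells, both, or neither. Power for the single-subset groups, verify engraftment, and compare each deficient group with full reconstitution by log-rank test at 0.05/3. Before dismissing T cells, examine daily weights and survivors' tissue virus around three weeks.

Evidence for this reversal comes from depletion in one immunodeficient model, and others differ, so check whether your single-subset recipients actually fare worst.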